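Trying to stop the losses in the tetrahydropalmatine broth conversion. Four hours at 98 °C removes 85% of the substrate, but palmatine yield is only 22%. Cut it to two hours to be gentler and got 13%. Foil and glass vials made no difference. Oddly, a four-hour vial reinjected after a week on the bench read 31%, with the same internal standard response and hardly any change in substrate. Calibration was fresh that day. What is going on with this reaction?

Most of your missing product is probably sitting as a partly oxidized intermediate and needs much longer heating. Tetrahydropalmatine needs two oxidations to reach palmatine. It disappears at the first, and the second is slow, so going from four hours to about 36 can give several times more product. Your bench vial gained nine points without consuming substrate, which fits a dihydro intermediate slowly oxidizing in air. The steady internal standard and fresh calibration argue against evaporation or drift, and halving the heating just stopped the reaction earlier.

The quickest check is to look for m/z 354, between substrate at 356 and palmatine at 352. It should have shrunk in the reinjected vial. Check its retention time, since palmatine has a small isotope signal at 354. With UV data, overlay the runs and look for a shrinking peak.

Next, I'd split one batch three ways, in duplicate:

- To test time, heat separate capped vials at 98 °C for 0, 4, 12, 24, 36 and 48 hours. Choose the time when palmatine stops rising between samples many hours apart, and subtract any present at time zero when calculating yield.
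- To test oxygen supply, compare your usual fill with vials a fifth full, cooled and opened hourly, for four hours. Hot broth holds little oxygen, so a gain here calls for more headspace and mixing.
- To test a gentler finish, heat for four hours, then shake in air at 30 to 40 °C for a day or two. This is the better route if prolonged heating damages the product.

Weigh the vials to correct for water loss, and heat some blank broth spiked with palmatine alongside. Poor recovery there would indicate degradation or adsorption. Good recovery with a low final yield and no remaining intermediate points to side reactions, which could account for some of the missing 63%. Final yield varies widely between broths, but only count the gap as lost once palmatine has leveled off.

If the yield stalls, extract the alkaloids and try iodine in warm ethanol on a small portion, a standard oxidation for this family.

Reinject that old vial too, as it may still be climbing. For new samples, inject promptly after a fixed delay, or time in the autosampler will distort your comparisons.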